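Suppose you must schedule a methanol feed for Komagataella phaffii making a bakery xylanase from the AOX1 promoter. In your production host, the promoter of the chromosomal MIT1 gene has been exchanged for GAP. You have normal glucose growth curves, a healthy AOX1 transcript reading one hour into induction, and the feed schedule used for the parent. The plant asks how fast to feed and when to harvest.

Most people would borrow the parent's schedule, since GAP is strong. But native MIT1 climbs sharply on methanol, and a lone GAP copy falls behind despite its head start. Expect weaker AOX1 expression and slower growth, so that feed could outrun consumption. Settle the strain first. Test one to three copies against native-promoter MIT1, following transcripts hourly for four hours, and growth and formaldehyde for days. Base your schedule on the lowest dosage with normal growth and formaldehyde clearance. Two copies may suffice, but if you need expression to respond normally to methanol concentration, restore the original promoter.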